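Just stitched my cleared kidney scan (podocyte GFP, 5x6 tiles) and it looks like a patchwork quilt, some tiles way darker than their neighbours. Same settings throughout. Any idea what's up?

I'd first suspect that the tiles were rescaled individually during export or stitching. Automatic contrast treats a tile full of bright glomeruli very differently from one with few, even when acquisition settings are identical.

Open a dark tile and its bright neighbour from the raw data, give them the same display range, and measure the same glomeruli in their overlap. If the values agree, your scan is fine. Export again at the original bit depth with per-tile normalisation turned off, then restitch.

If the raw values differ, the pattern should point to the cause:

- Uneven illumination produces the same gradient or dark corners in every tile. Apply flat-field correction before stitching, using a uniform dye reference or BaSiC in Fiji. For the next scan, crop to the central field and use 15 to 20% overlap.
- Bleaching or laser drift follows acquisition order, and a snake scan can place early tiles beside much later ones. Reimage the first tile and check a stable fluorescent standard over time to separate the two. Reduce exposure for bleaching, or warm the lasers up for 30 minutes for drift. If GFP still fades during long scans in an aqueous medium, 1% (w/w) EDTP (Quadrol) in the matching solution and bath may slow the loss, but test it on spare kidney first.
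- An obstructed or longer light path darkens tiles behind bubbles, residual blood or thick tissue. Remove bubbles, and extend decolourisation and index matching if the centre looks brown or hazy. On a light-sheet, a sharp step at the midline suggests unequal left and right sheets, so align and balance them.

For the existing scan, BigStitcher's intensity adjustment followed by blended fusion can even out the remaining steps. That is usually adequate for display and counting glomeruli, provided the dimmest are still clearly detectable, but avoid using those adjusted values to compare GFP expression. If glomeruli disappear in the dark tiles, you will need to reacquire them. Test your fix on a 2 by 2 patch across the worst seam before repeating all 30 tiles.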